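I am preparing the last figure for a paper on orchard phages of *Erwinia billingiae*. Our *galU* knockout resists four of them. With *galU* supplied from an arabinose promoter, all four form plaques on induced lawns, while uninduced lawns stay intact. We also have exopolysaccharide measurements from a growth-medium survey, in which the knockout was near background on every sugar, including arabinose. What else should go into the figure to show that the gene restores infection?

Add the knockout carrying empty vector, plated with the same arabinose concentration. Arabinose itself can make a sugar-metabolism mutant susceptible, even without a recognizable bypass. Your polysaccharide measurements do not exclude this, because plaques may need less receptor than the assay detects. The effect is known from little evidence, so your strain needs its own check.

1. Prepare wild-type, empty-vector and complemented lawns together, both with and without arabinose.
2. Titer all four phages separately, as they may behave differently. Divide each titer by the wild-type titer on the matching medium to get efficiency of plating.
3. Start with the induced empty-vector lawn. Continued resistance there, alongside a sensitive complemented strain, establishes complementation. If it shows partial rescue, attribute only the further increase to *galU*.
4. Wherever the two mutant strains are equally sensitive, redo the test using the native promoter.

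Until then, the legend should say that susceptibility returned in the induced, plasmid-carrying knockout and that a direct contribution from arabinose remains possible.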